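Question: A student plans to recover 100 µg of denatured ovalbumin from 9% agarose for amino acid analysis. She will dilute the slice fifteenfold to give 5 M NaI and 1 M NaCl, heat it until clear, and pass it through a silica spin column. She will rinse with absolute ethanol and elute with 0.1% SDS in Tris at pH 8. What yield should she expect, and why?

Model answer: Carried-over agarose is the obvious worry, but fifteenfold dilution leaves 0.6%, which works well.

More important is that her procedure needs the sample to bind and then let go, with an unguarded hot step beforehand. Conditions chosen for efficient capture say nothing about release, and heat may leave a molecule in a form that is easily trapped but hard to retrieve.

Her ovalbumin should therefore largely vanish from the flow-through, yet appear only weakly in the eluate. The remainder will probably be on the silica, possibly as oxidatively crosslinked aggregates, leaving her short of material for analysis.

This failure to elute is greatly reduced by a thiol present during melting. She should keep both salts as planned, add fresh β-mercaptoethanol or DTT to about 1% before applying any heat, and stop heating once the gel dissolves. Supplying the thiol at elution alone will not do. With it in the melt, she can reasonably hope for roughly three-quarters of her protein.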